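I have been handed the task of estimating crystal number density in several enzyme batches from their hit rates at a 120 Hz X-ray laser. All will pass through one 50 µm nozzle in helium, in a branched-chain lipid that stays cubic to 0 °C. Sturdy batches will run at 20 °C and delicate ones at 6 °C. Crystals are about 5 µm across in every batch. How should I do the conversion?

Larger crystals being easier to hit would normally be the first complaint, but these are all the same size. The weaker link is that turning a count into a concentration requires a volume, and mine has no solid boundary. An extruded material takes whatever width its flow and breakup allow. If groups run at different temperatures, a difference in sampled volume can masquerade as a difference in abundance.

My count is the hits, and my volume depends on the depth of lipid crossed. Should the cold streams be thicker, entering 50 µm throughout would make the delicate batches look richer than they are. Extra overlaps would make them look worse ordered too.

I know that cooling within the cubic range can widen a stream and replace regular breakoff with lumps, probably because the phase stiffens. The same nozzle can then give around twice the hits, with proportionally fewer indexed but more indexed frames in total. Evidence is sparse and comes from slower pulses and a larger bore, so I can only suspect it here.

I'll film each stream at the interaction point during exposure and average several dozen diameters. Then I'll convert each hit fraction H to mean crystals per shot, −ln(1 − H), and divide by that diameter for a relative density. Because this correction is rough, I'll also run one sturdy batch at both temperatures. Its two corrected densities should agree, and if they don't, I'll use their ratio to calibrate the cold batches.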